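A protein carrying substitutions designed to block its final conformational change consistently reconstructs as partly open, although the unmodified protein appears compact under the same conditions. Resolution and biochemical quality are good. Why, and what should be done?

Most likely, the substitutions block the final transition but also destabilize the compact state. Preventing the last step doesn't necessarily prevent earlier opening, so the protein can settle into an intermediate or a mutation-specific shape. Good resolution and biochemistry don't establish that a conformation is native.

I'd consider three causes, in this order:

1. The substitutions disturb local packing. Prolines, for example, can remove backbone hydrogen bonds or distort a hinge. If a helix is straight in both the starting and final states, a proline can penalize both and favor a bent intermediate. This is probably why H516P holds HSV-1 glycoprotein B partly open. Align both structures on a rigid domain and see whether the differences begin near the altered residues. Single reversions should identify the culprit, which can then be dropped or moved.
2. Processing has selected different parts of a mixture. Pool both datasets, classify without alignment using a mask around the moving region, and count each sample's particles per class. Include discarded particles and start from an ab initio model. A substantial compact class would suggest a shifted equilibrium.
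3. The variant is more sensitive to handling. Cold storage or the air-water interface can open a marginally stable protein while sparing its parent. Try fresh, unfrozen material and grids with a support film or a little surfactant.

Start with the reanalysis, because it needs no new sample. Then compare both proteins in solution using HDX-MS, limited proteolysis or a binder known to distinguish compact from partly open. If the variant is also more open there, make the revertants. If they look alike, work on the grids. Screen by negative stain if the opening is large enough, and don't choose on melting temperature alone, since a more stable protein can still have the wrong shape.

Until this is resolved, use the unmodified protein as the compact reference, and call the open form an intermediate only if the unmodified protein also samples it. The specific redesign depends on the protein and substitutions, but if you only need the compact structure, the unmodified protein may already be enough. If you need a uniform population, try replacing the substitutions with a disulfide between residues that are adjacent in your compact structure but separate on opening. Check its map against the unmodified protein too, since a crosslink can distort its surroundings.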